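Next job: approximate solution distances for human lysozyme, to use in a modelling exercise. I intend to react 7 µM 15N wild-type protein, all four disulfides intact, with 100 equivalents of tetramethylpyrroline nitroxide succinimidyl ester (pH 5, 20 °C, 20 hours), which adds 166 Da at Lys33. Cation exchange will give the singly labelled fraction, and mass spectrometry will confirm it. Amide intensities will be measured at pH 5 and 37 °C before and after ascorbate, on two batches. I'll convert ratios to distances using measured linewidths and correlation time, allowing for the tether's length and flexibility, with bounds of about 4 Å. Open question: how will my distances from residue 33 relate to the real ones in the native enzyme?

They should approximate the native distances, mostly within my bounds of about 4 Å once the tether is allowed for, which is good enough for the modelling exercise.

The main thing to consider is that I am measuring a modified protein. Acylating Lys33 removes a positive charge and adds a small ring. For that to spoil the distances, it would have to shift the backbone by several ångströms or appreciably unfold the protein. Lys33 is a surface residue, so the label can sit in solvent without repacking the core. Wild-type human lysozyme, with its four disulfides, melts at roughly 70 to 80 °C near pH 5. Losing a few degrees of stability would still leave it overwhelmingly native at 37 °C, and the labelling conditions are mild. Any local side-chain adjustment should fall well inside my bounds.

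Cation exchange removes unlabelled and multiply labelled protein, and the 166 Da increase confirms a single addition. Ascorbate converts the nitroxide to its diamagnetic hydroxylamine while leaving the tether attached, so each intensity ratio compares essentially the same structure with and without the unpaired electron.

The conversion is also forgiving. The relaxation enhancement falls with the sixth power of distance, so even a twofold error in the rate or correlation time changes a distance by only about 12%, or roughly 2 Å at 18 Å. The measured distance runs from the nitroxide to each amide proton and is weighted towards closer approaches, which the tether allowance covers.

I will use numerical restraints for amides roughly 13 to 23 Å from the nitroxide, upper limits for peaks that vanish, and lower limits for peaks that are unaffected. The two batches will show the experimental scatter, and the restraints can go into the model as approximate native distances.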